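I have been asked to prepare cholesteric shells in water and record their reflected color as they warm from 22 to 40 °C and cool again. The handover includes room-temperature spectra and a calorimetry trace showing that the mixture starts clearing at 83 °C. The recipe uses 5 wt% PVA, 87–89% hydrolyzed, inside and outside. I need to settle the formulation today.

These spectra arise from helices aligned by tangential anchoring at the PVA-coated surfaces, so I need intact shells with steady anchoring. This grade becomes troublesome near clearing, where anchoring shifts, and especially on cooling from the isotropic phase, when shells can burst within seconds. Such a program would call for at least 98% hydrolysis. Mine stops 43 K below clearing, so the shells remain cholesteric and far from the anchoring change. I will keep the recipe, anneal until the reflection is uniform and collect spectra in both directions.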